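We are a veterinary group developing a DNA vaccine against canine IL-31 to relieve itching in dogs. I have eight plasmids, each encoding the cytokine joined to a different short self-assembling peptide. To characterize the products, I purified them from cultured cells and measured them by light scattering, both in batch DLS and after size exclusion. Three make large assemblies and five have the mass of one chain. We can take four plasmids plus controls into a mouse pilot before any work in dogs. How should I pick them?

Start with all eight in contention, and reserve places for the single-chain products. Picking the three large assemblies first is tempting, but your measurements describe purified protein in buffer. A fusion with no detectable assembly there can still raise far higher titers than the antigen alone, whether given as protein or as DNA. The reason remains unsettled. Size would be a fair requirement only if you needed a defined particle or an epitope formed by oligomerization.

First, eliminate products that are impure, precipitate, express too poorly or no longer bind their receptor. Note their sizes and save the monomer peaks.

Next, look for avidity by surface plasmon resonance with the receptor fixed to the chip. Apply each fusion and plain IL-31 at the same molarity, such as 200 nM for two minutes, then watch fifteen minutes of dissociation. Graph ln(R/R0) over time, R/R0 being the fraction of response remaining since dissociation began. Simple binding gives a slope of −koff. Expect small differences, and compare them with the spread of about six repeats. A flatter line or higher receptor ELISA signal earns credit, while an unchanged one carries no veto.

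Then, if mice are available, put equivalently dye-labeled fusion and plain protein into opposite footpads. Compare each animal's popliteal nodes for 72 hours or longer, since stopping at one day can rank them backward.

Now choose four, weighing these clues, what is already known about each peptide's assembly, and a spread of peptide classes. In close calls, prefer small or shielded scaffolds to limit antibodies against the carrier.

Finally, immunize alongside a plasmid encoding exactly the same IL-31 segment unfused, matching dose, delivery and any adjuvant. Measure neutralization and titers against both cytokine and scaffold. Check expression too, because it can influence a DNA comparison.

The supporting evidence is sparse and comes from mice. See whether your screens tracked the pilot's outcome, and confirm the winner in dogs.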